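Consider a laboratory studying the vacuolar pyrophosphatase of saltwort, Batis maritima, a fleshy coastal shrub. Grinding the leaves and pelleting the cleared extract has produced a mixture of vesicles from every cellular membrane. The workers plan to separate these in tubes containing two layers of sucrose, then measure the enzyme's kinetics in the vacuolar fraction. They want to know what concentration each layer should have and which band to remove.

A vesicle sinks until the surrounding solution matches its buoyant density, whichever organelle it came from. Its velocity is proportional to ρ(vesicle) − ρ(solution). It therefore crosses an upper layer and stops on a lower one only when

ρ(upper) < ρ(vesicle) < ρ(lower).

For w percent sucrose by weight at 20°C, ρ ≈ 0.998 + 0.0038w + 0.000017w² g/mL. The traditional 22% barrier thus retains only vesicles lighter than 1.09 g/mL. Tonoplast need not meet that condition. In Salicornia bigelovii shoots its estimated density is 1.11–1.13 g/mL, corresponding to 26–31%, so most would cross the barrier.

One species cannot establish the value for Batis, so the middle term must be measured. A continuous gradient does this by offering every density in its range. Spin microsomes on 20–45% sucrose at 100,000 × g and 4°C for about 14 hours. Assay twelve fractions for V-ATPase and markers of other membranes, and obtain their densities by refractometry.

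The fractions holding most of the V-ATPase define ρ(vesicle). Set the layers just outside that interval and remove the band between them.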